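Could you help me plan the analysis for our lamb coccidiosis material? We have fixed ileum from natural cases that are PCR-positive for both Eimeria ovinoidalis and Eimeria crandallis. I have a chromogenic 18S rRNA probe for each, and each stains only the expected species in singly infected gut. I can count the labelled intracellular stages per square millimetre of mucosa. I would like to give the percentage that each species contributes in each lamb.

Add an Eimeria-wide probe for every lamb, on a section cut between the two species sections. Your controls show that the probes bind the right organisms, but either could still miss stages in a mixed infection. Percentages of their sum would conceal this and favour the stronger probe.

Stain a fourth section with haematoxylin and eosin, and count the same stages in corresponding mucosa throughout. With species densities A and B and genus density G, tabulate A/G, B/G and an unassigned fraction, 1 − (A + B)/G. Replicate genus sections will show how much disagreement is ordinary.

When the totals agree, A/(A + B) is reasonable. When the species sum is short, give the first species a range of A/G to 1 − B/G and leave the remainder unallocated. A clear excess suggests cross-hybridization or poor genus staining.

I am extrapolating from limited evidence in avian malaria, so also compare each species probe with the genus probe in several singly infected lambs. The ranges require equal genus detection and no third Eimeria species, which lambs often carry.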